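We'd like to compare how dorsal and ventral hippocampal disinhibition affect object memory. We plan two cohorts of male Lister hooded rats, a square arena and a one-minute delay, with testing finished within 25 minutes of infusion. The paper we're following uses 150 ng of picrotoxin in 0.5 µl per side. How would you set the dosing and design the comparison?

You have one published figure and two different tissues to apply it to. An amount tolerated in one place can overwhelm another, and then a contrast between sites partly measures their side effects. Since your score depends on rats calmly investigating objects, the more easily disturbed site could look more important to memory than it is.

With picrotoxin, the vulnerable end appears to be the ventral one. There, the "subconvulsive" 150 ng can set off wet dog shakes in most rats, sometimes with full seizures, and reduce sample exploration. It needs no aversive stress, and 100 ng can do likewise. Dorsally, expect shakes in only a minority. These effects would be among the first explanations for a ventral deficit, but the picture isn't consistent across laboratories, so verify it in yours.

Pilot each site separately, reducing the dose wherever signs appear. Give each cohort saline, picrotoxin and muscimol in counterbalanced order. The inactivation matters because even one-minute recognition can depend on the dorsal hippocampus. Ventrally, use 250 ng of muscimol, as 500 ng can have nonspecific effects.

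Observe all rats until testing ends, and report signs, sampling time and line crossings by site and treatment. Compare discrimination indices directly, and check that any site difference persists in rats that sampled normally and showed no signs.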